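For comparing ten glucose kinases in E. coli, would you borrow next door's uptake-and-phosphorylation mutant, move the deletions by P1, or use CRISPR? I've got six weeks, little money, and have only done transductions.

Borrow the mutant. It costs nothing and leaves most of your six weeks for the comparison.

First get its full genotype and history, because a kinase can only rescue growth if unphosphorylated glucose can get in. You want glk deleted and PTS glucose uptake disabled, usually through ptsHI-crr or ptsI, or through ptsG plus manXYZ. GalP can then supply glucose, but native expression is often too low, and some uptake mutants lack it altogether. In either case, express galP or the Zymomonas mobilis facilitator glf from a compatible plasmid. Ask whether your neighbours have one.

In week one, check the deletions by colony PCR and start testing the strain with empty vector and with E. coli glk on M9 plus 0.2 to 0.4% glucose, alongside its wild-type parent. You need no growth with empty vector and rescue towards the wild-type rate with glk. Some shortfall is normal without the PTS, but if it is large, adjust uptake and glk expression. If it remains large, the strain may carry a background defect that caps growth and makes weak and strong kinases look alike. Meanwhile, start cloning all ten kinases into the same low-copy vector with identical promoter, ribosome binding site and tag, aiming to finish by week three. Avoid T7 vectors unless the host carries the polymerase.

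Use weeks four and five for growth curves on three independent transformants at two or three induction levels, since high expression can make uptake limiting and hide differences. Preculture on a permissive carbon source and wash well. Test that source first, as ptsHI mutants grow poorly on several, including glycerol. Growth reflects expression as well as catalysis, so check soluble protein and assay lysates with a glucose-6-phosphate dehydrogenase coupled assay at 340 nm.

If the borrowed strain fails its controls or has an unsuitable background, rebuild in a healthy parent and repeat the controls. Use P1 with Keio donors, which suits your experience. Allow about a week per deletion, including removing the kanamycin cassette with pCP20, and request the donors now as insurance. CRISPR would only be worth learning if you needed scarless edits or many more strains later.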